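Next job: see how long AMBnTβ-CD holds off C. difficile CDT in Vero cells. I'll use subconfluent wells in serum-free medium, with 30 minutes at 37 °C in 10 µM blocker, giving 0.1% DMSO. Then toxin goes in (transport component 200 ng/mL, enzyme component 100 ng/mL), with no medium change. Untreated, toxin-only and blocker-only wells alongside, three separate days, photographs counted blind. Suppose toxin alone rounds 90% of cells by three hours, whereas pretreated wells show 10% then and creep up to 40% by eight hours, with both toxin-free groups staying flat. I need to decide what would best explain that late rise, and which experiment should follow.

Cell rounding is a cumulative readout. The blocker is a cationic cyclodextrin that reversibly plugs the transport component's pore, preventing the enzyme component from reaching the cytosol. Each enzyme molecule that gets through can ADP-ribosylate many actin molecules, so a small leak can eventually round a cell. With toxin present throughout, that leak has eight hours to act.

DMSO could in principle alter uptake or cell shape, and the toxin-only wells may not contain it. However, it would have to cut rounding from 90% to 10% to explain the protection, which is implausible at 0.1%. The flat blocker-only wells also argue against solvent or blocker toxicity causing the late rise. Matching DMSO across wells is sufficient.

Loss of active blocker is another possibility. The transport component is roughly 3 nM as monomer, or 0.4 nM as heptamer, so 10 µM blocker is in more than 20,000-fold excess and cannot be used up by pore binding. Degradation or adsorption would have to remove a substantial share within hours, which is less likely for a modified cyclodextrin in serum-free medium, though easily tested.

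The best explanation is strong but incomplete inhibition, with slow enzyme entry gradually pushing cells past the rounding threshold. The next experiment should repeat the time course at several blocker concentrations, such as 3, 10 and 20 µM, with matched solvent and toxin-free controls. At three hours, parallel wells should be left alone, given fresh blocker with toxin maintained, or washed into blocker without toxin. Actin ADP-ribosylation should be measured alongside rounding, with a transport-component-only group to check for enzyme-independent damage. Leakage predicts rising actin modification, a longer delay at higher doses and little benefit from replenishment. Rescue by fresh blocker would instead indicate blocker loss, while continued rounding after washout would implicate toxin already bound or internalised.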